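Markers often reach beyond the population for which they are named. A mouse GFAP-CreER line is used to delete genes in glia, the nervous system's support cells. It also acts in a few cells lining skin blood vessels, which surveys of the expected cell types overlook, and certain deletions then produce vascular cancers.

Likewise, ACSA-2 beads are used to pull astrocytes from brain tissue. In young mice they also collect many cells of the myelin-forming lineage, probably through a shared surface antigen. With either tool, what was selected is broader than what was intended.

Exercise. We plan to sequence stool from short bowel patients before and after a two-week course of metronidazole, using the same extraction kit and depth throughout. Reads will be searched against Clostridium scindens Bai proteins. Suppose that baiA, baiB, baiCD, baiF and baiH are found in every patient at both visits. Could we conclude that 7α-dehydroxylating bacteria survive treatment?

Solution. The inference equates bearing a marker with belonging to a group, in a heavily altered community. If outsiders bear it too, their persistence is attributed to the group.

Here the search is the selecting tool, and the unintended catch is probably bacteria with homologous enzymes. These five genes can occur together in short bowel stool almost devoid of secondary bile acids. We might therefore report the survival of producers that were killed, or were never there.

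Unwanted cells can be depleted before bead sorting, but here we must change the marker. Rescore both visits on baiE, and assess survival only in initial carriers. Let baiG or baiI reinforce a call, although production is possible without them. Add Oscillospiraceae, Dorea and Eubacterium sp. c-25 references, because C. scindens alone gives untrustworthy negatives and looser matching can capture baiE-like genes lacking a full operon. As the rule is not independently validated, test whether apparent survivors' samples contain substantial deoxycholic and lithocholic acids.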